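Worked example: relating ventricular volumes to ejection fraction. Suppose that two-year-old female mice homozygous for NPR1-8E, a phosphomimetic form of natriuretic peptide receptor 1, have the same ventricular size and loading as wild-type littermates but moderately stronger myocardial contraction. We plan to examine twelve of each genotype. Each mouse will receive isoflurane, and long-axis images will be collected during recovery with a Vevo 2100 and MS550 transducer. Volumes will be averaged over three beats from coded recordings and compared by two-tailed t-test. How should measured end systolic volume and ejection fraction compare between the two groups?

Echocardiography tracks the cavity boundary, from which volumes are calculated. Ejection fraction is one minus the ratio of end systolic to end diastolic volume, so it responds to contraction, loading and chamber size. With the last two equal, stronger contraction leaves less blood behind.

Isoflurane recovery could also affect the signal, because residual anaesthetic depresses contraction and heart rate. To mimic or erase a moderate effect, however, one genotype would have to be consistently imaged at a different depth of anaesthesia, probably with heart rates differing by several tens of beats per minute. Nothing given suggests this in littermates handled alike. Variable recovery should mainly add scatter, and heart rates from the recordings provide a check. If contraction were actually equal, both measures should overlap between groups.

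The NPR1-8E mice should therefore show lower end systolic volume and higher ejection fraction, with similar end diastolic volume. As a rough illustration, at an end diastolic volume of 60 μL, reducing end systolic volume from 27 to 21 μL raises ejection fraction from 55% to 65%. The two results are mathematically linked expressions of the same improvement in emptying.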